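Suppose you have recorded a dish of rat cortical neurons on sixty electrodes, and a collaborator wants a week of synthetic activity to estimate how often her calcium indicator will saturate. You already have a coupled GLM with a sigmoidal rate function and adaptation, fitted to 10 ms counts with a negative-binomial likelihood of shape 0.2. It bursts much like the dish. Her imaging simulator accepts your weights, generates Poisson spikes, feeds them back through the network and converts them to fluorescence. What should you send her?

Notice that her simulator feeds back spikes drawn from a different distribution than the one you fitted. That can change burst length, which governs how much calcium accumulates.

Your count variance is λ + λ²/r, with mean λ and shape r. Between bursts, λ is tiny and the extra term hardly matters. Inside a burst, at λ = 1, about 70% of your bins are empty, against 37% of hers. Because the rate saturates, unusually large counts add little drive, but a string of zeros can break the excitation. So this noise seems mainly to stop bursts. Remove it, and you should expect bursts that still come often but last longer, exaggerating indicator saturation. Refitting under Poisson tends to fail differently, leaving hardly any bursts.

Send the sampling rule with the weights. For each electrode in each bin, she should draw a fresh g from Gamma(shape 0.2, scale 5), then draw Poisson(gλ). This restores your distribution exactly.

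The amount of lengthening is not established, so run both versions freely and check their burst durations against the recording before calculating fluorescence.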